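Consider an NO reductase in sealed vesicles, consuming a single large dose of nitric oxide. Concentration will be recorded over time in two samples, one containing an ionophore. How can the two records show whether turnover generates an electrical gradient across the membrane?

Dividing initial slopes can underestimate the gradient's effect. Each rate depends on gradient, NO concentration and any direct ionophore action, so isolating the first requires controlling the others.

High NO clearly inhibits one quinol-dependent enzyme's vesicles only when uncoupled. Therefore, record to exhaustion, find your peak-rate concentration c, and calculate uncoupled rate(c) / coupled rate(c).

Detergent removes the gradient, exposing other effects. There, on limited evidence, valinomycin slows that enzyme and CCCP doesn't, although similar stimulation in vesicles leaves masking unestablished. Therefore, test each on solubilised enzyme, with solvent controls, and use one that changes nothing.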